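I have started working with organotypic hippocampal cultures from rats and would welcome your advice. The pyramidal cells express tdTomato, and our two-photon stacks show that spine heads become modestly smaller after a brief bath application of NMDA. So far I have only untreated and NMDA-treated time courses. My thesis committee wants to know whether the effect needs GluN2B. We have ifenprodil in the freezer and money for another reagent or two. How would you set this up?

Your time courses arise because tdTomato fills the cytoplasm, so a spine's total fluorescence falls as it loses volume. The NMDA that triggers this loss both opens channels and starts signaling that needs no ion flow. In acute slices from young mice, shrinkage takes the second route, through agonist binding and the GluN2B cytoplasmic tail.

That makes the drug's binding site your main decision. Ro 25-6981, acting at the amino-terminal domain, can remove about half the current while spines shrink normally. Ifenprodil binds there too and could wrongly clear GluN2B. Buy conantokin-G, which competes for the subunit's glutamate site.

1. Give cultures 2 µM conantokin-G or vehicle for 40 minutes before recording, and continue until the last image. Plan on eight or nine rats per group, subject to pilot variance.
2. Follow roughly 15 spines across several segments, imaging every 4 minutes. Allow 30 minutes of baseline, apply your established NMDA dose or 20 µM for 3 minutes, and continue for an hour.
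3. Calculate F/F₀, the background-subtracted, brightness-corrected integrated spine signal divided by its baseline mean. Reject runs with more than 7% fitted baseline drift.
4. Compare treatments at 50–60 minutes with the rat as the replicate. GluN2B dependence should appear as the loss of most of the shrinkage.
5. If shrinkage remains, test the peptide on NMDA receptor field potentials in 0.3 mM magnesium, 1 µM glycine, 20 µM NBQX and 100 µM picrotoxin. Roughly two-thirds inhibition is the guide from acute slices.

These doses and the mechanism need verifying in rat cultures, so include D-APV, which should stop shrinkage, and MK-801, which should spare it. If MK-801 stops it, your cultures probably need ion flow and ifenprodil may be useful after all. Conantokin-G also inhibits mixed GluN2A/GluN2B receptors and its selectivity is not fully known, so removing GluN2B genetically would strengthen your conclusion.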